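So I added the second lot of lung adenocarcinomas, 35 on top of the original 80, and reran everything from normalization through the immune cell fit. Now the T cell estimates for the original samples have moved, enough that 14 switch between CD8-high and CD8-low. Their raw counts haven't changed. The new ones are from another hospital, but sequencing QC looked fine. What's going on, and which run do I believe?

Most likely a step in your pipeline shares information across samples, so adding 35 changed the processed values of the original 80. Provisionally keep the first run for those patients, and check these causes in order.

1. Normalization or batch correction changed the input. ComBat, quantile normalization, gene centering and CIBERSORTx batch correction all depend on the cohort, and can mistake real differences between hospitals for artifacts. Use linear TPM calculated per sample, with those steps off.

2. The gene list changed. Expression filters or a different annotation can remove key markers, so freeze the annotation, gene list and signature.

3. The cutoff moved too. A recalculated median can't explain shifted estimates, but could explain many switches. Apply the original numerical cutoff and count how many remain.

First rerun only the 80 with today's script. If that doesn't reproduce the old results, look at software versions and settings. If it does, compare their intermediate matrices between the two runs and find the first step that differs. Once it's fixed, their estimates should match with or without the newcomers, and that is the version to use.

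Plot old against new CD8 estimates as well. A tight line with the 14 near the cutoff means the classification is fragile, while widespread reordering means the estimates are. CD8 staining on the switchers and a few stable cases is the best tiebreaker.

Before pooling, ask the other hospital about fixation, library selection and dissection, since all can differ despite good QC. Analyze CD8 continuously with hospital as a covariate, or, if protocols differ substantially, analyze the cohorts separately and combine the effect estimates.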